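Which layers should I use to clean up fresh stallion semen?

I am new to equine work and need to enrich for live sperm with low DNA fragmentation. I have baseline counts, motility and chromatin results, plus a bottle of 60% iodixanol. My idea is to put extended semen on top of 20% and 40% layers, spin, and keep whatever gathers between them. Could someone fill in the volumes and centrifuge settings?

**Best answer:** Change the layout first, because your band would contain the very cells you want to remove. Hardly any stallion sperm get through 40% iodixanol, even when dead or fragmented. You would see a handsome band with little improvement in DNA quality and possibly worse viability.

The useful dividing line is about 30%, or 1.163 g/ml. Good sperm are mostly lighter than that and damaged ones heavier, so put the sample itself at that density.

Start by diluting your stock with isotonic buffer, using stock-to-buffer ratios of 2:1 for 40% and 1:2 for 20%. Next, combine 0.5 ml of gel-free semen with 0.5 ml of warm extender and gently mix in 1 ml of stock. That is your 30% layer.

Pipette 2 ml of 40% into a 15 ml tube as a cushion, run the 2 ml sample onto it, and finish with 2 ml of 20%. Spin for 20 minutes at 1,000 × g at room temperature.

Lift off the top band first. Its DNA looks good, but most of its cells are misshapen. **Keep the next band, where 20% meets 30%.** Do not chase extra yield by dipping into the bottom band, since that is where the damage collects.

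Plan on losing about half your sperm, and considerably more from a badly fragmented sample. Swapping the top layer for 25% improves motility if you can afford further losses.

On your first run, save every band and check its fragmentation, viability, motility and morphology against unprocessed semen. The bottom band should show the most DNA damage. Your recovery is (band volume × concentration) ÷ sperm loaded. This check matters because support comes from just one lab and a handful of horses, and does not extend to thawed semen, entire ejaculates or pregnancy outcomes.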